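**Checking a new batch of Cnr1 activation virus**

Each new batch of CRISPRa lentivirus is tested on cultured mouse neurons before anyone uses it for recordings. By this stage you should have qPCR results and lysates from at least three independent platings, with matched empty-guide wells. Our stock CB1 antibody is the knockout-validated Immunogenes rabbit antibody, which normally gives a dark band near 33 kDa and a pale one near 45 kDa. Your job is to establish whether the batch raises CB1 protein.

1. **Record the ~45 kDa band as your main readout before running the gel.** With a working batch, expect it to strengthen about two- to fivefold while the dark ~33 kDa band stays much the same. Knockout validation tells you that a band needs the gene, which is no promise that more transcript will increase it. Judging by the dark band could make you throw away good virus.

2. **Run serial dilutions of lysate.** Find conditions where each band's signal scales with the amount loaded, taking two exposures if necessary. A saturated band looks steady whatever the sample contains.

3. **Draw a separate box around each band.** A shared box gives a change of 1 + f(F − 1), where f is the responding band's share of control signal and F is its fold increase. If that share is 15%, a tripling reads as just 1.3-fold.

4. **Work out two fold changes.** Subtract background, correct for loading, and divide by the empty-guide average for the matching band. Enter both in the batch log, because an unchanged band is part of the result.

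5. **Check that qPCR points the same way.** Do not require matching sizes, since similar transcript gains can produce quite different protein gains.

6. **Confirm by an independent route.** Use the Cayman CB1 antibody, or test whether an agonist suppresses synaptic transmission more strongly. Support for this band pattern is limited and other labs' experience is mixed, so verify it in your own hands before passing or failing a batch.

7. **Name the bands by size.** Glycosylation or splicing might explain them, but calling the lower one immature or nonspecific would require testing.

8. **Start with a pilot if the antibody, target or species changes.** The responder will not necessarily be the paler or heavier band. Identify it, then confirm it in new samples.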